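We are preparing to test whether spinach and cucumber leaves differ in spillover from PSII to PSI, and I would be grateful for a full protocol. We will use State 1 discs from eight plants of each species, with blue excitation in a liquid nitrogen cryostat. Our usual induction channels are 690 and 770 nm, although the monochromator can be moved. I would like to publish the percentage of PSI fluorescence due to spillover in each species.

Settle the PSI wavelength from your own leaves first. In both species in State 1, Fv/Fm reaches its lowest value near 750 nm and increases towards 780 nm. Your 770 nm setting will therefore give more apparent spillover than the trough does.

1. Pretreat all leaves alike, since State 1 gives higher apparent spillover than State 2. Use at least 30 minutes of 720 nm light at 10 μmol m⁻² s⁻¹.

2. In each species, measure R = Fv/Fm at 690 nm and every 10 nm from 730 to 780 nm. Save the Fm spectrum. Try the minimum of R as your PSI channel, and also report 770 nm if its R is higher.

3. Allow for direct PSII emission, which mimics spillover, using S = [R(λ)/R690 − γ]/(1 − γ). Here γ is the direct PSII share of Fm, and 100S is your percentage. You are assuming pure PSII emission at 690 nm and unchanging intrinsic PSI fluorescence.

4. Estimate γ for each species. Set γ(λ) = (a + bλ)/Fm(λ) and R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI, where RI is PSI's Fv/Fm. Fit a, b and RI by least squares over 730–780 nm. Repeat with a scaled quadratic fitted to an isolated-PSII spectrum in place of the straight line. Avoid an averaged template with a vibronic shoulder, which fits poorly and yields impossible values.

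5. Confirm that the fit reproduces the trough, that RI is below every measured R, and that γ stays between zero and R(λ)/R690. Expect shares of roughly 10–20% at 760 nm. The model presumes a PSII tail and a wavelength-independent Fv/Fm for each photosystem. PSI's Fv/Fm could instead vary with wavelength, so a good fit shows only consistency, and the minimum need not be the purest channel.

6. Publish S for γ from 0 to 0.20. This is a working range at 760 nm, so extend it if your fits require.

A shared γ cannot change which species ranks higher. Give each its own, and report a species difference only if it survives.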